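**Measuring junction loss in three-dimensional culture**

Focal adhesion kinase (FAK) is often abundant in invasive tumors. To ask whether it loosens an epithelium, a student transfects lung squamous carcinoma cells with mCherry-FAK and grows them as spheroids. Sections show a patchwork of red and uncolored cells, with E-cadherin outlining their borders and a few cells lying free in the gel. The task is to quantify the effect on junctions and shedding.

Uncolored cells look like ideal controls, but living beside transfected cells is itself a treatment. They can lose E-cadherin and detach while the red cells stay joined. Judged against such neighbors, FAK would seem to stabilize a tissue that it is actually disrupting.

The proper baseline is a second set of spheroids given mCherry alone, similar in size and proportion transfected. In both sets, measure the fraction of cells detached and the junctional E-cadherin intensity, keeping imaging settings constant. Then take test minus control three times: for the entire population, for uncolored cells and for red cells. The first difference states the effect, and the others reveal which cells bear it. For staining, match edges to edges and interiors to interiors. Treat each transfection as one replicate. A blot is no substitute, since opposite changes can cancel in a lysate.

FAK's influence on neighboring cells is not firmly established, because uncolored cells may once have expressed it. Describe such findings as consistent with a neighbor effect until labeled, never-transfected cells, mixed into both sets, show the same difference.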